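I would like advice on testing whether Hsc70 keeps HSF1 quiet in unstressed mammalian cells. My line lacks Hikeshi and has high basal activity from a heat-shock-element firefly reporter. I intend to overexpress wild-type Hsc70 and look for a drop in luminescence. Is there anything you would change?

Yes, fuse a classical nuclear localization signal to the Hsc70. Abundance will not substitute for Hikeshi, so the unmodified protein will mostly miss nuclear HSF1. It can still act on cytoplasmic firefly luciferase and may push your signal upward, perhaps by stabilizing the enzyme. Evidence for that rise comes from one cell type, so check it by titrating untargeted and export-tagged versions beside the nuclear one and imaging all three. Accept repression only when luminescence and endogenous HSF1 target transcripts, such as HSPA1A, go down together.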